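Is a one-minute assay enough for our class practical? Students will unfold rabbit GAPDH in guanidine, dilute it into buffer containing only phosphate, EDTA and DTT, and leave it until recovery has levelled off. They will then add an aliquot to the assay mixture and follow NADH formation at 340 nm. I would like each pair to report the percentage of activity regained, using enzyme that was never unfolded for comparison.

Taking the initial rate is standard, and its weakness is that it misses any activity that develops later in the cuvette. That matters when GAPDH is refolded with trigger factor, which holds largely folded monomers back from forming tetramers and so causes a lag.

Your mixture contains no chaperone, and recovery will have finished before sampling, so that delay does not apply. Keep the one-minute assay. Have the students divide their initial slope by the slope for an equal amount of untreated GAPDH and multiply by 100.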